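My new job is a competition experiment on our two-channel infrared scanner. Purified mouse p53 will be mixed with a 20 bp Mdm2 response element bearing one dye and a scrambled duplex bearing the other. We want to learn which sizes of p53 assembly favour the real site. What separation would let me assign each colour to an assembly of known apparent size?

A native shift would show binding, but its mobilities depend on charge and shape as well as mass. My instinct is that SDS would strip off both probes, since glutaraldehyde hardly reacts with duplex DNA. That instinct is wrong here. Lightly fixed mouse p53 keeps short duplexes with it in a cold SDS gel.

I'll use up to 2.5 µg protein and up to 250 ng total DNA per 50 µl, with each duplex alone and then in competition. After 5 minutes on ice and 15 at 25°C, each tube gets 5 µl fresh 0.25% glutaraldehyde for 20 minutes at 25°C. I'll avoid heating and match the time in SDS. The 4–12% MOPS SDS gel needs about 3.5 hours at 150 V and 4°C. Then I'll scan both channels and stain the protein.

The stain cannot report binding, because higher bands form without DNA. Nor does colour alone establish specificity, because nonspecific DNA labels the single tetramer and faintly labels the double. I'll judge preference by which duplex wins the competition at each band.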